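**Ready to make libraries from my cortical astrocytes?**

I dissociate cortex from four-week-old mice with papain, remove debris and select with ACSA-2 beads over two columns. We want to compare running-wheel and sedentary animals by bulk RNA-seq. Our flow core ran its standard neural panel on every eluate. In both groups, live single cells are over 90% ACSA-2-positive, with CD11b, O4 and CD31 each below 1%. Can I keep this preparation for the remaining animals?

**Best answer:** Yes, keep it. ACSA-2 selection from juvenile forebrain can bring along O4-positive oligodendroglia, sometimes a third of the recovered cells, probably because some carry the same antigen. When that happens, you remove them with anti-O4 beads before adding the ACSA-2 beads.

Your panel already puts O4-positive cells below 1% in both groups, so there is almost nothing for that step to remove. An extra column would cost you time and cells. Process the remaining animals in the same way, then pellet, lyse and make your libraries.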